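Why do dependable rules fail on new subjects? Mice undergoing controlled liver injury can be rescued by restarting a protective drug once they lose weight. Rats managed that way often die, probably because their illness moves faster and weight tracks it poorly.

Likewise, a vessel tracer taught on eye and chick membrane photographs can invent junctions inside wide skin vessels, perhaps because their size and texture are new to it. Both rules expect new subjects to resemble the old.

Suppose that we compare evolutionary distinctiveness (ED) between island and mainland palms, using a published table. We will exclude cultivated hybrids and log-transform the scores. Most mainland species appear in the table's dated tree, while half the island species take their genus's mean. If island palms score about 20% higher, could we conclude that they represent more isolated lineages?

One side of this comparison leans on extrapolation, so an error in the rule could pass for a difference in nature.

| Rule | Source | Applied to |
|---|---|---|
| Weight trigger | Mice | Rats |
| Vessel tracer | Eye and chick images | Skin |
| Genus mean | Sampled palms | Unsampled palms |

The match is one of logic, and supplies no direction. That comes from tetrapods, where genus means average some 40% too high for randomly omitted species. Such inflation in half the island palms could produce most of the gap. For plants this is a suspicion, and even tetrapod results vary between labs.

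We could not yet draw the conclusion, because imputed and tree-derived scores cannot be assumed comparable. Separate them, constrain missing palms to their genera, and recalculate median ED across complete dated trees of the whole family. Check median log(old/new) for each kind of score, and only then compare islands with mainland using the new values.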